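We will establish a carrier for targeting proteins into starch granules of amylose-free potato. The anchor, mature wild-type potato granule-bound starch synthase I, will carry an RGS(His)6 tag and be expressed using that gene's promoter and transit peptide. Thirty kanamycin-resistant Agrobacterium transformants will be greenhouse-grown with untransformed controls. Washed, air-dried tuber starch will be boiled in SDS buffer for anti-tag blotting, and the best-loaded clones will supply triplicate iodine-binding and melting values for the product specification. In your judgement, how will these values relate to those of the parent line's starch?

Consider what your anchor does once it is made. Its own promoter switches it on while the tuber is laying down starch, the transit peptide takes it into the amyloplast, and it becomes enclosed in growing granules. There it finds ADP-glucose and glucan chains to extend, for weeks. It is wild-type granule-bound starch synthase I, the very enzyme whose absence makes the parent amylose-free, so it will make amylose. Washing, drying and boiling come too late to matter, because the product is already in the granule.

The tag could reduce activity, but it would have to nearly abolish it to preserve the parent's phenotype. That is unlikely for a short terminal peptide, especially as partial activity restores substantial amylose. Physical disruption of granule packing by bound protein should be minor by comparison, since normal granules accommodate this enzyme. Choosing the best-loaded clones also selects for the strongest complementation.

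I therefore expect your values to differ clearly from the parent's and approach those of ordinary potato starch. Iodine staining should change from red-brown to blue, with higher binding and a longer absorption maximum. As a rough estimate, amylose could reach 15–20% in the best clones. Melting should shift too, probably to lower enthalpy and a slightly lower temperature, although that is less certain than the iodine change.

Stain cut tubers with iodine before writing the specification. If the product must remain amylose-free, use a catalytically inactive synthase, confirming that it still loads, or a non-catalytic starch-binding domain.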